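Vessel-tracing software is meant to count the branches in a network of blood vessels. Train it on eyes and chick membranes, then show it fluorescent skin, and it can draw one thick vessel as a mesh, possibly because the width is unfamiliar.

Now consider anxiety tests that count the marbles a mouse buries. Ordinary mice bury about half, but mothers with their pups bury hardly any, so the usual baseline badly overpredicts. In both cases, we expect the newcomer to resemble the subjects that set the rule.

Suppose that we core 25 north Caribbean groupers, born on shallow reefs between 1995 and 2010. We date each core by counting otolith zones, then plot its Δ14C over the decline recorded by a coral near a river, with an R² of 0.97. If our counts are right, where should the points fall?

Again the standard comes from different subjects, and predicts their values. The coral is our training set, our ordinary mouse. You may reason that freshwater lowers its Δ14C, putting the fish above it. But in this region such a coral can be around 5‰ higher than fish, for reasons not established. Correctly aged groupers may well fall below the line, and sliding them onto it would make them two years too young.

To know what to expect, measure the offset. Gather 25 to 30 known-age samples across several sites and three decades, using whole age-0 otoliths and the outer 0.2 mm of archived adult ones. Regress Δ14C on formation date and compare with the coral. It is around the otolith line that correct ages should scatter.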